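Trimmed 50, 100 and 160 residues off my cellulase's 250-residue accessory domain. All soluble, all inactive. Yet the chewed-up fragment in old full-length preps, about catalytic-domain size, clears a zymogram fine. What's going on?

Most likely your truncations leave a broken piece of the accessory domain that misfolds and blocks or destabilizes the catalytic domain. All three cuts fall inside it, whereas proteases tend to cut at exposed linkers, so the fragment has probably found the right boundary for you. Soluble protein can still be aggregated, which SEC would quickly show.

Map the fragment by intact mass and N-terminal sequencing, then clone it, plus versions about five and ten residues longer at the cut end. If mapping is slow, remove the whole domain at the linker predicted by AlphaFold.

The other possibility is that the assays differ. Zymograms detect traces of activity after refolding, usually on CMC, while activity on Avicel or filter paper can depend heavily on a binding domain. Run full length, the truncations and an old prep on both a zymogram and a soluble CMC assay at equal molar loading. Activity on CMC alone points to lost substrate binding, while activity only in the gel suggests misfolding during expression. Include an empty-vector prep to exclude a host enzyme.

If the cloned fragment is dead, it may need the accessory domain to fold initially. In that case, put a TEV site in the linker and cleave after purification, or use limited proteolysis followed by SEC.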